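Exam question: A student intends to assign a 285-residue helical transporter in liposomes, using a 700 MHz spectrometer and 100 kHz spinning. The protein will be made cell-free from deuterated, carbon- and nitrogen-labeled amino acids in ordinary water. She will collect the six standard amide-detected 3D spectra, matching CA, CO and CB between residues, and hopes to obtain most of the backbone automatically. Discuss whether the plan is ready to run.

Model answer: Buried amides in deuterated helices often lack protons, but synthesis in ordinary water supplies them here from the start.

The weakness is that records from separate sources must be merged using a key that need not be unique. Wherever keys repeat, merging creates false combinations beside the true ones, and every later search inherits the uncertainty.

The records here are carbon shifts, and the key is the amide's proton and nitrogen position. Overlap would confuse the grouping, after which similar carbon shifts would suggest several adjacent residues. This is the probable reason that a well-resolved beta-barrel of about this length can be left three quarters unassigned. That figure need not transfer to a transporter, although the typically poorer shift dispersion of helices gives cause for concern. She risks spending her whole allocation for scattered fragments.

She should therefore revise the budget to cover the six plus one complete linking pair. After recording (H)CANH, she should estimate acquisition times from short trials. Given enough sensitivity, she can use 4D (H)COCANH and (H)(CO)CACONH, which tie two carbons together in one peak. Alternatively, 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH reach the neighboring nitrogens directly. In a barrel, either can roughly double coverage, with diminishing returns thereafter. Running the assignment with and without the pair should reveal whether her protein behaves similarly. When coverage levels off, she should check each stretch and proceed by hand.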